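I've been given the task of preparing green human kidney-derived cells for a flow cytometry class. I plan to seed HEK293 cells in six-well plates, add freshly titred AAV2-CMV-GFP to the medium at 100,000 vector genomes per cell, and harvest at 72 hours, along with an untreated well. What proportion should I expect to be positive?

Using the customary carrier without comparing others makes me pause, because efficiency depends on the pairing of carrier and cell. In human renal epithelial monolayers, this dose of AAV2 labels only about a tenth, and kidney organoids glow weakly. For those I would start with AAV6, which does far better, possibly owing to receptor use.

That trouble requires cells that AAV2 transduces poorly, though. Mine are HEK293, a transformed line that is a poor stand-in for renal epithelium despite its origin. It is also a textbook host for AAV2, so I'm using the vector where it is known to work.

I expect a large majority of the cells to be green, and I have no reason to screen capsids. I'll count a spare well, add the AAV2 as planned, and set the gate on the untreated cells at 72 hours.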